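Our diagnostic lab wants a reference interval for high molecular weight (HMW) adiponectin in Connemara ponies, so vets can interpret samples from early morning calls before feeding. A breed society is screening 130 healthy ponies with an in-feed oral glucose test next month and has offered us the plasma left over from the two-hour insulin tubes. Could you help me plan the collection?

Ask for blood drawn immediately before the glucose meal, after at least three hours without hay or concentrates, and build your interval from that. The test typically lifts HMW adiponectin by a fifth to a half within two hours, although total adiponectin appears steady. Limits based on the leftovers would probably sit too high, making healthy patients sampled at rest look deficient. You cannot simply scale the limits down, because some ponies rise sharply and others not at all. Print the same pre-meal sampling conditions on your submission form.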